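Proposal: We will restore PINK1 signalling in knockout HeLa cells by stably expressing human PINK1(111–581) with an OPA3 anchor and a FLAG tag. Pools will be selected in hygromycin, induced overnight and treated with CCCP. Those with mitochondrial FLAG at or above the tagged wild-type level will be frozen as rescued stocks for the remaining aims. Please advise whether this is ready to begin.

Review: The acceptance test measures an intermediate stage, although the later aims rely on the final one. Such tests pass everything that stalls in between. Malaria researchers face this when they count parasite cysts in mosquito guts: in hot conditions many infections never advance to the salivary glands, and infectiousness is badly overestimated.

Here FLAG records that the kinase has settled on mitochondria, and nothing records whether it switches on. Stocks labelled as rescued could behave as knockouts throughout the project.

I recommend revising first. OPA3-anchored PINK1 can reach high levels yet produce no detectable phospho-ubiquitin or phospho-Parkin, with or without depolarization, probably because it is not delivered through the TOM complex. The literature is divided, and includes Parkin recruitment by such fusions, so establish what yours does. Keep the 111–581 boundaries, which preserve the predicted N-terminal helix and its contact with the C-terminal extension, but add an HSP60 presequence version. Test both beside wild type and inactive D384A, using vehicle or 10 µM CCCP for three hours, with OPA1 cleavage confirming depolarization. Accept pools on phospho-Ser65 ubiquitin, normalized to a mitochondrial loading control and then to depolarized wild type.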